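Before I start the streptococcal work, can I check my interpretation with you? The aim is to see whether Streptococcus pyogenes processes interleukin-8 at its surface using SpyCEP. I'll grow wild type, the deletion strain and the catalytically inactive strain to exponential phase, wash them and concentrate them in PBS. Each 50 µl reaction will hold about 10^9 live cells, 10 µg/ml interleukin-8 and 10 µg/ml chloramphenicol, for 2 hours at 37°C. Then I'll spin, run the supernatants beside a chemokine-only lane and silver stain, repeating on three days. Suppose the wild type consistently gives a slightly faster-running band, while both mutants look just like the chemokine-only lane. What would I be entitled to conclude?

The amounts suit your readout. Each reaction holds 0.5 µg of interleukin-8, about 60 pmol, which is ample for silver staining. SpyCEP removes 13 C-terminal residues, roughly 1.5 kDa from 8 kDa, so a slightly faster band fits. Adsorption to cells would weaken the band without shifting it, and another protease should also act in the mutants.

The main question is whether shed enzyme could be doing the work. At a rough guess of 100–1,000 copies per cell, you have 10^11–10^12 enzymes facing about 4 × 10^13 substrate molecules. Each needs only tens to hundreds of turnovers in two hours, so cleavage could finish early, and even a small released fraction could contribute. However, SpyCEP is covalently anchored to the wall, washing removes previously released enzyme, and chloramphenicol in PBS largely stops new synthesis and growth. Even if a tenth came off, bound enzyme would outnumber it nine to one. At this density, such a small substrate reaches the cells within seconds. For soluble enzyme to dominate, release would have to be rapid and extensive, or the anchored form nearly inactive, and neither is likely.

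You could therefore conclude that washed, live S. pyogenes cleaves interleukin-8 in a way that requires SpyCEP's catalytic activity, with surface enzyme the reasonable reading. Claiming that cleavage occurs exclusively there would need a short time course comparing cells with their cell-free incubation buffer. The gel alone does not identify the cut bond or show loss of chemotactic activity, but your interpretation stands.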